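An immunologist trained on mice would assume that removing CD4-bearing cells leaves B cells untouched. In rat spleen, however, most B cells of one major subset also carry CD4, and would be expected to disappear along with the targeted T cells.

A heart researcher might equally take smooth muscle actin to signify activated fibroblasts, as it does in mammals. When a metalloproteinase inhibitor stalls repair of a cut zebrafish heart, positive cells multiply, but they lack an independent fibroblast label. In each case, specificity belongs to the circumstances in which it was tested.

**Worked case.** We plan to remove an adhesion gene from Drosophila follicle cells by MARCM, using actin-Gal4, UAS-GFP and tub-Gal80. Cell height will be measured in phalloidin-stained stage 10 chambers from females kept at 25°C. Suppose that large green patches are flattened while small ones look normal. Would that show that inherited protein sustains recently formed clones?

The inference treats everything bearing one label as one population, so any unrelated bearers would lend it their traits. Here the small patches, like the zebrafish cells, may have been given the wrong identity. If they still possess the gene, their normal height would lower the apparent penetrance and suggest protein persistence where none exists.

From stage 6, this system can produce GFP in non-mutant cells, probably because repression of Gal4 becomes incomplete. The observation is unquantified, and patch size cannot distinguish a leak from a late clone. Repeat the measurement at stage 10 with clones marked by loss of ubiquitin-driven nuclear GFP. Since handling can also create GFP-negative patches, separate ovarioles with needles, fix before pipetting, and inspect controls incapable of forming clones. Consider persistence only if confirmed mutants still look normal.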